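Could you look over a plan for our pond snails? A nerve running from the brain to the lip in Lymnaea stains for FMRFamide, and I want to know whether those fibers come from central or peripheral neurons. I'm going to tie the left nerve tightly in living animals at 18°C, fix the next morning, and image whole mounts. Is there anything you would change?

The usual approach is to fix early and look for peptide piled against the knot, but that can miss the answer. In a molluscan nerve severed by a tie, the signal can be a loss of staining on the side cut off from the cell bodies, taking days to appear and coming with no detectable buildup. Whether your nerve behaves this way is unknown, so allow for either outcome.

Move your first fixation to three days and add a later group. Leave the right nerve intact, stain both nerves together, and image them at identical settings. Measure mean pixel intensity on the brain and lip sides of the tie, comparing each with the matching stretch of intact nerve.

If one side dims, suspect cell bodies on the opposite side. If one brightens, suspect them on that same side. If neither changes, try a longer wait. If both dim, consider injury or mixed origins and let backfills decide.

Finally, backfill toward the suspected source in several snails, stain for FMRFamide, and look for cell bodies carrying both labels.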